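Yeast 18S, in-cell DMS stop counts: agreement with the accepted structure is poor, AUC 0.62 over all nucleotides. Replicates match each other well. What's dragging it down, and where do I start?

My best bet is that you're scoring G and U. DMS stops report mainly on A and C, so over half your positions contribute little but noise. Recalculate for A and C only, normalising each separately.

Next, check the register. Reverse transcriptase stops one nucleotide 3′ of the methylated base, and a missed correction reproduces perfectly between replicates. Shift the counts from minus two to plus two and plot base composition at the strongest stops. The right offset should give mostly A, then C. Confirm that your sequence and structure use the same numbering too.

If the AUC stays low, look at background and coverage. Convert counts to stops divided by reads reaching that position, subtract the untreated rate, and exclude poorly covered positions. Mask natural blocks, particularly the hypermodified U1191 and the dimethylated A1781 and A1782.

The remaining gap is probably the ribosome itself, because proteins and tertiary contacts protect many bases drawn as unpaired. Using a yeast ribosome structure, compare paired bases with only those unpaired bases whose A N1 or C N3 is solvent accessible. Reactive bases should be mostly unpaired, even though many unpaired bases are silent.

If none of this helps, probe deproteinised, refolded RNA alongside a cellular dose series. Weak A and C enrichment over untreated suggests too little modification, while stops crowded near the priming sites suggest too much.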